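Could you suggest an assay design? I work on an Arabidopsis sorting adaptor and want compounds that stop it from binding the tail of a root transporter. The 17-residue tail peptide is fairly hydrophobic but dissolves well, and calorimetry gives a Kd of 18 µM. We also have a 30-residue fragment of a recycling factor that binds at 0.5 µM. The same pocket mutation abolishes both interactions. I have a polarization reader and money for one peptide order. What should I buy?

Most people would label the transporter tail, but 1 µM adaptor would bind only about 5% of it, and dye could make it insoluble. The recycling fragment probably shares its pocket and binds far more tightly, so order that with fluorescein, keeping its present boundaries. Order the tail unlabeled. Check that the tracer dissolves, then add enough adaptor to bind half of it. Titrate in the tail and require polarization to fall toward the free-tracer value. That shows your tracer reports on the right interaction and gives you a positive control.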